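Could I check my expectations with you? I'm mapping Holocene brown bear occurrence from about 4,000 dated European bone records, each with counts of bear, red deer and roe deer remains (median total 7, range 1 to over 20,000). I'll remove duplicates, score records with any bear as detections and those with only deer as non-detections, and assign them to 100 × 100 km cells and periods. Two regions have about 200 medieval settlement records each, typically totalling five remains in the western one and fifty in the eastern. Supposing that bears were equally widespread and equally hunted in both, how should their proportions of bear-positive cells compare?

A record counts as a detection if just one bone is bear, so its chances depend on how many bones were identified. Say bear makes up 2% of these remains in both regions, and treat the bones as independent. Five remains then include bear about 10% of the time, and fifty about 64% of the time. Those figures are only illustrative, but that's a sixfold gap with identical bears and hunting.

Would pooling into cells rescue it? With three records per cell, I get roughly 26% positive in the west and 95% in the east. The gap closes only if bear bones are so common, or records so dense, that even western cells rarely miss them. Having 200 records each doesn't balance things, because the east has about ten times the bones.

So I'd expect a clearly higher eastern proportion, which could be mistaken for western extirpation. I'd model bear counts out of total remains, allowing for variation among sites, or subsample to equal bone totals per cell before comparing.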